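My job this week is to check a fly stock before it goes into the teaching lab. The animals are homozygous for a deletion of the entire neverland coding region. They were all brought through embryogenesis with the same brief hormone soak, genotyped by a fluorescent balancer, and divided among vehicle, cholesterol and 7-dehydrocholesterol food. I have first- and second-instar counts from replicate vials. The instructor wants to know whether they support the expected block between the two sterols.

The whole coding region is gone, so these larvae cannot make any Neverland enzyme. That settles how much I can read into one molt.

With RNAi or a weak allele, I would distrust an L2 count. Surviving enzyme activity can turn surplus sterol into enough hormone for most larvae to molt once, even when the pathway is impaired throughout. I would then need the furthest stage and an L3 comparison with ecdysone to separate complete cholesterol rescue, a sharp step and a gradual rise. Here, extra cholesterol has no residual enzyme to push through, so a sterol should help only if it enters beyond the missing reaction.

I'll go ahead with the ordinary comparison. I'll calculate the fraction reaching L2 in each vial and compare each sterol with vehicle, treating vials as replicates. The vehicle group also accounts for any carryover from the soak. If 7-dehydrocholesterol permits the molt and cholesterol does not, I'll tell the instructor that the stock behaves as expected. The counts I already have can answer that.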